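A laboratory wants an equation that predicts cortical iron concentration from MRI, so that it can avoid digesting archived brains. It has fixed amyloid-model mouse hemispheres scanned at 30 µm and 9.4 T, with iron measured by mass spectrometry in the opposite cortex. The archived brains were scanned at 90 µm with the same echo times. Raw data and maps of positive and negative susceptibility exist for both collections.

Let S be the fine complex signal, C the reduction to coarse resolution, and P the reconstruction ending in DECOMPOSE-QSM's mean paramagnetic susceptibility. The calibration brains supply P(S), whereas the archive supplies P(CS). Because signals mix before a nonlinear fit, d = P(CS) − P(S) need not be zero.

Cancellation suggests that d is negative. In fixed amyloid-model cortex, however, the paramagnetic mean rises with coarsening while diamagnetic magnitude falls. A calibration of iron = a + bP(S), with positive b, therefore overestimates archived iron by about b × d.

The remedy is to fit iron = a′ + b′P(CS). Denoise the calibration data, keep echoes near 3–15 ms, and retain the central third of k-space on each axis at the same field of view. Process both collections through unwrapping, background removal, per-echo inversion and decomposition with equal physical kernel sizes. Average over matched cortex, excluding vessels and artifacts, and regress. Averaging existing maps cannot reproduce d.

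No universal d is known, and this component is not specific to iron, so test the equation on separately assayed brains acquired directly at 90 µm.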